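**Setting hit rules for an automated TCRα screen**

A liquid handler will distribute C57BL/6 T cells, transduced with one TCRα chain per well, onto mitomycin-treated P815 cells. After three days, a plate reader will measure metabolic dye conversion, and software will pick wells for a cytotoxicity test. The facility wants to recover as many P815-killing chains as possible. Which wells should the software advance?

**Problem:** A rule based on P815 wells alone drops about half of the chains that confer killing. Those chains do pass against splenocytes of the tumor's haplotype, H-2d, so the run needs a second plate.

**Fix:**

1. Treat DBA/2 splenocytes with 25 µg/mL mitomycin C for 45 minutes at 37°C and wash. Dispense 300,000 with 100,000 T cells into round-bottom wells.
2. Keep the tumor plate, since splenocytes can also miss a killer. Treat P815 with 50 µg/mL for 60 minutes at 37°C, wash, and dispense 50,000 with 100,000 T cells into flat-bottom wells.
3. Read both plates after 72 hours in 200 µL.
4. Program the software to pick a chain if **either** plate shows a response significantly above that chain's unstimulated or syngeneic background and above the allogeneic responses of untransduced and vector-only cells.

Send every pick to the cytotoxicity test. Accept those that kill P815 better than both control populations while sparing a syngeneic tumor such as EL4.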